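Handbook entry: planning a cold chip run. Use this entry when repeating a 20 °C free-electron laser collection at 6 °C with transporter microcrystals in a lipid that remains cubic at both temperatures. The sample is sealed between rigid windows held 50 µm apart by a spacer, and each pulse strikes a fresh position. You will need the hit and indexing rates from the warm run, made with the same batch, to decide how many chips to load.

1. Check what sets the sample thickness. In a free stream, cooling can stiffen cubic phase so that it widens and lumps under the pulses, raising hits and overlaps. Here the spacer fixes the beam path, so that cannot happen.
2. Carry over the warm rates, because each shot samples the same volume at the same crystal density.
3. Divide the required indexed frames by the product of hit fraction, indexed fraction and positions per chip. This gives the chip count.
4. Add the usual spares, since windows sometimes break.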